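The growth-arrest gene Cdkn1a can rise sharply in mouse fibroblasts whose p53, its activator, is supposedly silenced by the protein large T. Severe, lasting DNA damage probably rouses enough p53 to overcome the inhibition. In general, an impaired component can still deliver much of its effect, making it a poor substitute for an absent one.

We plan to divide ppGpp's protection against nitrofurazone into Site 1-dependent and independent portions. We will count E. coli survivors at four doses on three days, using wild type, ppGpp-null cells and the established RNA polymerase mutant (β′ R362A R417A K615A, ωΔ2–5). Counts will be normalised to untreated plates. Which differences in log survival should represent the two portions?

Any such subtraction assumes that the altered site contributes nothing. Match the parts:

- Restrained p53 corresponds to Site 1 with most of its guanine pocket preserved.
- Damage signalling corresponds to ppGpp, which may still bind.
- Cdkn1a induction corresponds to persisting protection, which would inflate the "independent" portion in every replicate.

Unlike p53, the polymerase cannot simply be deleted, so a better allele is needed. The established one greatly understates Site 1's role, while β′ K615A I619A D622A Q623A, with ω intact, removes base recognition and approaches ppGpp-null sensitivity. Verify lost binding in elongation complexes, and check that the mutation adds no sensitivity to a ppGpp-null background. Then use wild type minus pocket mutant for Site 1's portion, and pocket mutant minus ppGpp-null for the remainder.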